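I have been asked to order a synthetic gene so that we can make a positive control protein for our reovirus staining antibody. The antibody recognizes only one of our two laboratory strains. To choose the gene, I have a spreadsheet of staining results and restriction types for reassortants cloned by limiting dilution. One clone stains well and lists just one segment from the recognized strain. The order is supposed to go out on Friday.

These genotypes come from wells that several particles may have seeded, read by digests that sample a few sites. My key clone could carry another, overlooked segment from the recognized strain, or a mutation affecting binding. Either could make me buy the wrong gene.

I will first sequence all segments of the stained passage and both parents, checking raw traces for paired parental peaks and new changes. Then I will plaque-purify, genotype and stain several subclones, plus an independently derived reassortant. The order waits until staining consistently follows that segment.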